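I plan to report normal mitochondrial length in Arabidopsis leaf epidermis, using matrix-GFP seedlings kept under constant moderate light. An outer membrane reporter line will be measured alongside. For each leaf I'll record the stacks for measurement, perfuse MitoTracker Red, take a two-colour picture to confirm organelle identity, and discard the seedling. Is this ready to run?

Best answer: Most people would ask about high light, which elongates epidermal mitochondria within hours, but your constant moderate lighting covers that.

The subtler issue is that you're describing a natural state in an experiment that puts a probe into living cells, where it can change its target. A tagged fragment used to trace yeast prion aggregates, for example, can hide a mutation's effect on their size. MitoTracker Red can make Arabidopsis mitochondria look longer than protein markers do, so stained lengths make an unsafe baseline.

That requires the dye to be present before or during the measurement. Yours arrives after the stacks are saved, and no seedling is reused, so it cannot affect your lengths.

You are already measuring unstained reporter plants, with a second marker as confirmation. Run it as written, segment the stacks identically, take each seedling's median length, and average those within each line.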